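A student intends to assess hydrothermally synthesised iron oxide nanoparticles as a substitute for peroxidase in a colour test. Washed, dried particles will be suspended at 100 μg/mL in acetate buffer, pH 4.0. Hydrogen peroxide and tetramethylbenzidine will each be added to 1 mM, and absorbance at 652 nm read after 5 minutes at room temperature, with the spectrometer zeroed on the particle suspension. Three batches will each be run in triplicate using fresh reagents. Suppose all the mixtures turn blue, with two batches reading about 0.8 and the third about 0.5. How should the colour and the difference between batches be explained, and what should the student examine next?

Let's trace the blue. Peroxide reacts at iron sites, the resulting oxidants take an electron from tetramethylbenzidine, and the product absorbs at 652 nm. Could peroxide do this alone? At pH 4 over five minutes, we would expect roughly hundredths of an absorbance unit at most, far below 0.5. That background would also be common to all batches.

Could the reaction occur on dissolved iron instead? Some can leach at this pH, but washed particles in a fresh suspension should release too little to dominate.

Once formed, the blue product could stick to particles and settle, or oxidise further to yellow. However, 0.8 represents only about 20 μM product in a 1 cm cell, so the large substrate excess disfavours further oxidation. Losing over a third through settling in five minutes also seems unlikely, and zeroing has removed the particles' own absorbance.

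We therefore read the colour as peroxidase-like catalysis, with the third batch giving about 60% as much product per mass. Less accessible surface or different surface iron chemistry is the likeliest cause. Next we would compare size, aggregation after drying, crystal phase and Fe(II) content against initial rates, including particle-free and leachate blanks as confirmation.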